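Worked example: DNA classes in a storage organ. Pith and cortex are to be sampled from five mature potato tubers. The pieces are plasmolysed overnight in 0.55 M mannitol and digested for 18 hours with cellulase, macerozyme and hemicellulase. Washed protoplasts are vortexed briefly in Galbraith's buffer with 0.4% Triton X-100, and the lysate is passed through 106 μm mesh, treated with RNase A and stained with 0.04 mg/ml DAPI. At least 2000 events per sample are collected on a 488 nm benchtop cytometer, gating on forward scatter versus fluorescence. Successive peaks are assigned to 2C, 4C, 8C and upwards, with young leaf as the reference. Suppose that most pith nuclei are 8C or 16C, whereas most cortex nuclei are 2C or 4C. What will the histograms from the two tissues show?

Flow cytometry separates DNA classes only when the laser excites the bound dye, so that fluorescence tracks DNA content. DAPI absorbs in the ultraviolet, peaking near 360 nm, and is essentially unexcited at 488 nm. Could starch, debris or clumps be mistaken for higher classes? Here any apparent peak would be background, since the nuclei give no useful DNA signal.

Both histograms will therefore show events piled up at low fluorescence, with no 2C to 16C series, despite the real difference between the tissues. The leaf reference will fail too. Stain with propidium iodide, keeping the RNase step, or use a UV-equipped cytometer. Pith should then peak mainly at 8C and 16C, and cortex at 2C and 4C.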